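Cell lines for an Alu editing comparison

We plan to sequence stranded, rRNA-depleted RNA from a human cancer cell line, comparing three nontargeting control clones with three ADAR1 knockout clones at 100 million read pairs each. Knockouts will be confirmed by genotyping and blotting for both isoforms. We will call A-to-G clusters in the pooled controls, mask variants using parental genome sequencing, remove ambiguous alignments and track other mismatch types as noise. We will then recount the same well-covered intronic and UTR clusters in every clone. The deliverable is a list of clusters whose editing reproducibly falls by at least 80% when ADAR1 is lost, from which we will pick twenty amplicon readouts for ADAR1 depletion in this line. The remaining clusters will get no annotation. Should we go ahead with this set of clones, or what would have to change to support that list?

An 80% fall is a large effect relative to the counting noise in a well-covered Alu cluster. Suppose a cluster has ten editable adenosines, each covered by 50 reads and edited at 10%. That gives about 50 edited bases per control clone, against ten or fewer in a qualifying knockout. Sequencing error at around one in a thousand would contribute less than one. Sites on the same read are not fully independent, but the separation is still wide, and you get to see it across three clones per group. Many introns will have thinner coverage, yet 100 million pairs should leave far more than twenty usable clusters.

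Calling clusters in the controls slightly favors those whose editing was high by chance. That matters when a call rests on two or three reads, but it is very unlikely to manufacture a fivefold drop at good coverage. Inherited variants are handled by the parental genome, and a mutation private to one clone would neither form a typical cluster nor recur in all three controls. Strand information, alignment filtering and the other mismatch types cover the main technical impostors.

Losing ADAR1 can induce interferon responses and change transcript abundance, and clones differ anyway. However, you are measuring the edited fraction at clusters covered in every clone, so a transcript that disappears will not be scored as having lost editing. Some cancer lines cannot tolerate the knockout, but that would show up while deriving the clones, before you pay for sequencing. Residual p110 or p150 is addressed by your genotyping and blots.

ADAR2 may maintain editing at some clusters. That would complicate any claim about which enzyme edits the remainder, but you are making none. Those clusters will simply miss your list, as poor reporters of ADAR1 loss should. A double knockout or a rescue line is therefore unlikely to change which amplicons you choose.

Go ahead with these six clones and the analysis as written. I am confident the design can support the list you want.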